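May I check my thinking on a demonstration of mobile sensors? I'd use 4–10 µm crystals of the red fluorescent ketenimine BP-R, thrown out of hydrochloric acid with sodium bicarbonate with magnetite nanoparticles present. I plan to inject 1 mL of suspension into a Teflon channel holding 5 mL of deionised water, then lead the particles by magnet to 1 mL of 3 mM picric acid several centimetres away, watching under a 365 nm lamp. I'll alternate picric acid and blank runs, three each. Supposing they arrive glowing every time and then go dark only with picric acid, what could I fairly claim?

Consider what one crystal goes through. It forms when bicarbonate removes the acid keeping the dye dissolved, picking up magnetite as it precipitates. It then spends some minutes in deionised water being pulled along the channel. Could it dissolve or lose its magnetite and fade on the way? It would have to lose most of its dye to mimic your response, and near-neutral water resembles the conditions that made it insoluble. A crystal that shed its magnetite would simply be left behind. Your supposed result settles this, since the crystals arrive glowing and stay bright through equally long blank runs.

On arrival, the crystal meets both acid and picrate. The pH is roughly 2.5 in the undiluted solution, or 3.4 if everything mixes. As your preparation shows, BP-R can be protonated, so another acid might darken it too. That limits any claim of selectivity, although it would still be a real response to the solution you added.

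The crystal also receives less ultraviolet light, because picrate absorbs strongly at 365 nm. Even after complete mixing, a millimetre of overlying liquid could remove roughly two thirds of the excitation. That is enough to contribute visibly, so darkness alone doesn't establish that the dye has changed. Drawing the particles to the surface, or exciting beyond picrate's absorption, would show whether they remain dark when properly lit.

You could fairly claim that the particles can be steered magnetically over several centimetres, retain their fluorescence in transit, and give a repeatable, visible turn-off on reaching picric acid supplied at 3 mM. That is a sound qualitative demonstration of a mobile sensor. It doesn't establish a detection limit, a quenching mechanism or specificity for picric acid. To go further, add a pH-matched hydrochloric acid run and the illumination check.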